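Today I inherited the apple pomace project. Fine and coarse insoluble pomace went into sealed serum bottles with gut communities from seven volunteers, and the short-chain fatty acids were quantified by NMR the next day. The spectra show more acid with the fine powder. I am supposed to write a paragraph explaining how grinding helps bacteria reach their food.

I cannot claim that yet. Grinding also changes the physical habitat, and inedible particles can lift acid output a little, smaller ones most, even in abundant sugar. I need bottles with washed, size-matched inert beads at several masses, plus bead-free bottles, using the same volunteers. All must get equal glucose, or I could mistake starvation for no effect. I will compare fine-minus-coarse differences within volunteers at roughly the pomace's surface area. A bead gap would suggest that food access is only part of the explanation. Published experience is mixed, so my bottles must decide.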